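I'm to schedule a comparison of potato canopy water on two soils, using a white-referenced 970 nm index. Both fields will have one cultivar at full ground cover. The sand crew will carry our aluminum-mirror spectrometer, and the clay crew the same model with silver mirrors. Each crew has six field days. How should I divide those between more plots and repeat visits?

Soil colour is the usual concern, but full cover should hide the ground. What bothers me is that either kind of replication keeps each group tied to its own apparatus. That shrinks error bars while leaving any apparatus bias intact, much as adding listeners can't reveal that a match between brain regions and network layers depends on the metric chosen. With mirrors as my fixed choice, I could report a very precise soil effect, of either sign, that belongs to the instruments.

Differing optics can offset this index in wheat despite white referencing, so potatoes warrant a check. I'll spend day one with both crews reading the same wet and dry plots simultaneously, matching geometry, panel and smoothing. That gives a mean correction, or a Deming fit if differences trend. On day two, corrected differences on new plots should center on zero. Then I'll allocate the other four days, adding replication only while sampling error outweighs calibration uncertainty.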